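Anyone purifying an engineered protein would naturally take plenty of full-length product as success. However, when bacteria lacking a termination factor are meant to insert phosphoserine at a stop codon, ordinary amino acids can fill the gap. Yield stays high while most of the protein lacks phosphate.

Likewise, a nematode can learn about an odour with one neuron type silenced, yet barely learn when that type is silenced along with several others. The others probably compensate, although the narrower silencing may just be weaker.

Both measurements register that an end was reached, whichever way it happened.

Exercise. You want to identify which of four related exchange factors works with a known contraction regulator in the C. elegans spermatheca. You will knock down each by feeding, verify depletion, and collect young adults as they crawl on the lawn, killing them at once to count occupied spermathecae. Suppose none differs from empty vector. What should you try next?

Solution. The count shows that embryos leave, but not what drives them, so another source of force could disguise a loss. An emptied spermatheca corresponds to the finished protein or the learned response. The substitute, corresponding to the ordinary amino acid or the other neurons, is possibly body movement. You might wrongly reject all four factors, or decide that they must replace one another.

The protein chemist can examine the product for phosphate, but an empty spermatheca keeps no record of how it emptied. You must take away the suspected help and watch.

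A knockdown with normal occupancy can fail most transits once the worm is held still, so film all four before excluding any. Immobilize young adults on 5% agarose with 0.05 µm polystyrene beads, alongside controls. Record first ovulations at one frame per second, and score those unfinished at 30 minutes as failures. Five movies will miss a 60% failure rate only about 1% of the time. Collect ten or more after any abnormality.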